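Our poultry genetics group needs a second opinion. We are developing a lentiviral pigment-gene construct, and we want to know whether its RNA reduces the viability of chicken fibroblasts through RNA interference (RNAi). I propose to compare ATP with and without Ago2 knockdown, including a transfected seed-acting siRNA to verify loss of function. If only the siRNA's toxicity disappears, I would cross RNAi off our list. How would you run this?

I would add a hairpin control. In human colon cancer cells, losing Ago2 blocks transfected siRNA toxicity while lentiviral shRNAs keep killing, so your siRNA alone could mislead you. Findings differ between labs, so assume this is possible in chicken cells and check it in the same run. Transduce knockdown and control fibroblasts with a seed-acting shRNA that reduces their viability, or a scrambled version, matching your construct's selection and assay timing. Count your construct's failed rescue against RNAi only if that shRNA is rescued. Until then, leave RNAi on your list.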